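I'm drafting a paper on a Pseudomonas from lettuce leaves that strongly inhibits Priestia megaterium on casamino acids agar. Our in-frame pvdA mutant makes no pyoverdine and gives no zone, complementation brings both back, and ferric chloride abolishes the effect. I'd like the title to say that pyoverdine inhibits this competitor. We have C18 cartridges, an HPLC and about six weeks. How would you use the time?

Spend it testing pyoverdine directly. Complementation confirms that pvdA is needed, and iron represses the same pathway, so a separate antibiotic dependent on that pathway would give identical results.

Your priority is a dose series. Load filtered supernatant onto C18, rinse with water, elute with 70% acetonitrile and evaporate the solvent. Check by HPLC for co-purifying metabolites. On your original agar and indicator, test concentrations covering what the strain produces, alongside iron-saturated pyoverdine and a solvent blank.

Meanwhile, grow the strain in other low-iron media, including glucose minimal medium. Quantify pyoverdine and assay all extracts on the same agar. An inactive extract full of pyoverdine would argue against your title.

Next, extract active cells and supernatant with ethyl acetate, saving the aqueous phase, which holds pyoverdine. Run reversed-phase HPLC to 100% acetonitrile and hold there to catch very hydrophobic compounds. Assay every fraction, with the mutant processed alongside.

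Keep the title if realistic doses give strong inhibition and activity follows pyoverdine. Otherwise, say that antagonism requires pvdA and iron limitation.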